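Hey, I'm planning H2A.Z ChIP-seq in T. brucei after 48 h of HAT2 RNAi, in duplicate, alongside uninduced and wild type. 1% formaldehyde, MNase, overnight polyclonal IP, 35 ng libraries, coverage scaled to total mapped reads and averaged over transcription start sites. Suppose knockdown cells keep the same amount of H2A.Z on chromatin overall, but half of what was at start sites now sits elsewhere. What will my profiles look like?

I'll start with the scaling, which reports each region's share of the recovered DNA. That would conceal a uniform loss of H2A.Z, but your total is constant, so share should track amount, provided relocated H2A.Z is recovered about as well as the original.

Could formaldehyde or MNase break that condition? Start-site chromatin is relatively open and H2A.Z nucleosomes are relatively unstable, so MNase can release them early and overdigest them, while fixation can leave compact chromatin less soluble. However, fixation also holds labile nucleosomes together through the overnight IP. To erase the change, nearly all the relocated H2A.Z would have to escape recovery. Even if it were recovered only half as well, start-site signal would fall to about two thirds. With matched digestion, I expect less distortion than that.

Could the antibody be sensing acetylation as well as abundance? That would matter if knockdown altered its epitopes differently at different sites. HAT2 chiefly acetylates H4, though, and a polyclonal against H2A.Z is unlikely to depend on that. A uniform change in capture would largely scale out.

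The inducer, presumably tetracycline or doxycycline, has little reason to move histones at usual doses, and comparing uninduced with wild type will reveal meaningful RNAi leakiness. The library steps are shared, and 35 ng is ample.

I therefore expect the same broad start-site domains in the same positions, at roughly half the uninduced and wild-type height, or slightly more because nonspecific background doesn't halve. The missing reads will appear elsewhere. If they spread across the long polycistronic units, they will give a low, widespread rise, lifting the flanks of your average, so the peak-to-flank ratio will fall by more than half. If they gather at distant sites, you'll need the genome-wide tracks to see where they went.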